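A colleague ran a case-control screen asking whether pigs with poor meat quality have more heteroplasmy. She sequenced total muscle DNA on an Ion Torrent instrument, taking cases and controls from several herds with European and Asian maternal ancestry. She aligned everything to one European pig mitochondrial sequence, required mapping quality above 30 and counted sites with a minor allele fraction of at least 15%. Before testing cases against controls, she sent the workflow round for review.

One reference with strict filters is the customary choice, but it can inflate heteroplasmy in the distant lineage, even at high depth. Whichever group contains more Asian maternal lines may score higher for that reason alone. She should assign lineages from a coding-region tree, remap each pig to a complete reference from its own lineage, and only then count, exclude or compare. The size of the effect on her platform is untested, so she should also map both lineages to both references and see whether each looks worse on the other's.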